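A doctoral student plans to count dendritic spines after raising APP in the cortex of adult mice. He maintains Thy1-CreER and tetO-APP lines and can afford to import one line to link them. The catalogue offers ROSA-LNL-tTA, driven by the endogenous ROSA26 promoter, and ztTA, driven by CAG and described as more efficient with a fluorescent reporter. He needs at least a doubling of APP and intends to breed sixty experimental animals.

**Which line should he import, and what should he expect from each?**

He should import ROSA-LNL-tTA and expect roughly two to three times endogenous APP. With ztTA, he should expect only the endogenous level until shown otherwise, because it can fail completely with neuronal CreER and tetO-APP. Expression requires excision, tTA production and responder activation in succession. Neither a strong promoter nor success with a reporter guarantees that all three occur in his cross, and multiplying one converter's yield by the other's reporter advantage overlooks the possibility of zero.

**What should he do before breeding sixty animals?**

He should raise five groups of about four mice: nontransgenic, responder only, converter plus responder, and triple heterozygotes with and without tamoxifen. Induction is at about eight weeks, with harvest two weeks afterward. The expected yield assumes 180 mg/kg intraperitoneally for five consecutive days, which can be lethal, particularly in old mice, so he must pilot tolerability.

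He should first look for human APP with 6E10, including a lysate known to contain it. Next he should measure total APP with Y188 against standards covering 0.5–4 times endogenous. Fold expression equals the sample's APP/GAPDH divided by the mean nontransgenic APP/GAPDH. He should judge leak from the untreated triples, since a Cre reporter may behave differently.

**How should he act on the outcome?**

A clear human band, at least twofold total APP and clean untreated triples would justify expansion for spine counts. He should not count on plaques within a year, which usually take five- to tenfold expression. A value near 1 with no human band, despite a working positive control, means the combination has failed. He should then examine stop-cassette excision and tTA transcripts, or replace the converter.

Neither outcome settles other crosses. Support for avoiding ztTA is limited, a colony defect remains possible, and another responder or constitutive Cre would need its own pilot.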